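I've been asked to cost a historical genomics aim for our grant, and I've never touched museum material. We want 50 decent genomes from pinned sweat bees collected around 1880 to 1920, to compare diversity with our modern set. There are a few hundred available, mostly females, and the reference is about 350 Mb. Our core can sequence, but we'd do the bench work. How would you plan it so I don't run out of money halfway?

I'd budget to screen about 100 bees and deeply sequence the best 50 to roughly 8 to 10×. Quality varies greatly, and screening stops you spending heavily on poor libraries. Use females, since males are haploid, and match localities to your modern set.

Start with a pilot of 12 spanning decades, collections and body sizes. Among small pinned insects, larger individuals can give weaker libraries, possibly because they decay longer before drying. That pattern is inconsistent and may not hold in bees, so check your pilot before choosing by size. Agree on a leg or whole-body soak with the curator, then use short-fragment silica extraction and single-stranded, uniquely dual-indexed libraries. You need blanks in every batch and a clean room away from PCR products and modern bees. Without one, get a quote from an ancient DNA lab. Sequence 1 to 2 million reads per library for mapping rate and insert length, and take a few deeper to check complexity before processing the rest.

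Cost sequencing by usable insert length, because a 50 bp fragment gives only 50 bases however long the reads are. At 350 Mb, 10× needs 70 million unique mapped fragments of that size. If 30 to 50% of reads survive trimming, mapping and duplicate removal, that means 140 to 230 million read pairs per bee, or 7 to 12 billion overall. Ask the core to quote for the upper figure with short paired reads.

As rough planning figures in US dollars, allow $10,000 to $15,000 for extractions and about 150 libraries including blanks and repeats, $2,000 for screening, $15,000 to $35,000 for deep sequencing and $5,000 for dedicated equipment. With 20% contingency, that is about $40,000 to $70,000, before computing, overheads and a year of someone's time. Buy depth in two rounds so you can replace libraries that run out of unique molecules.

Write in a fallback of 3 to 5× with genotype likelihoods, which still supports population diversity estimates, though individual heterozygosity and runs of homozygosity become less reliable. Either way, downsample the modern data to match and check results using transversions only, since damage can inflate historical diversity and mimic a decline.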